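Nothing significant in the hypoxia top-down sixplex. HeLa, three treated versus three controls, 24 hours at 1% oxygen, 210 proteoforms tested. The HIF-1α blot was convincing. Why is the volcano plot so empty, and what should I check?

Low statistical power is my best bet. With three replicates per group and 210 tests, modest changes rarely survive correction. Your blot supports a real response, but top-down mostly sees small, abundant proteins and misses many classic HIF targets.

I would check these in order:

- Look at within-group CVs, PCA and the raw p-value histogram. CVs above about 20% or an excess of small p-values suggest limited power. Sum reporters per proteoform, drop weak signals, normalize, and use limma on log2 values with Benjamini-Hochberg correction. Verify the channel map if samples cluster oddly.
- See whether you measured any expected responders, such as LDHA, PGK1 or the much smaller MIF. If they are absent and CVs are tight, your 210 may simply change little.
- Check for ratio compression from co-isolation. If fold changes grow in the cleanest spectra, narrow the isolation window or fractionate.

The quickest bench check is to blot the same lysates for CA9 or LDHA. Clear induction points to the coverage or precision of the MS experiment.

Next time, use five or six biological replicates per group across two balanced plexes, with plex in the model. If you used iodoTMT and most cysteine-containing identifications lacked full reporter sets, try adding a separate HCD scan at 80% normalized energy, since intact proteins release reporters poorly at sequencing energies. If you mainly want the overall hypoxia response, digest the leftover lysate and run it bottom-up.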